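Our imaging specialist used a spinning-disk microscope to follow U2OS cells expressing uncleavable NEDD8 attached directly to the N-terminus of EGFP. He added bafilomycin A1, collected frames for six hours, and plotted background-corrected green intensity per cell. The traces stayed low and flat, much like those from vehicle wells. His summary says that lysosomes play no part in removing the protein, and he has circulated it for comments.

Insert a spacer of about eight residues between NEDD8 and EGFP before recording another movie. Without one, this fusion emits very little light in mammalian cells, and a microscope will overlook its accumulation just as a cytometer does. Flat traces are therefore compatible with substantial lysosomal turnover.

Keep the junction uncleavable, and test two spacers if possible, since the fix has little support beyond one mouse line. Expose U2OS cells to 10 µM MLN7243 for two to three hours, image treated and untreated wells, and then lyse them for an unsaturated GFP blot. Divide the gain in mean cellular fluorescence by the gain in the 36 kDa band. Compare that value with one from a reliably fluorescent, destabilized GFP, using identical imaging settings and the same membrane. If the fusion falls severalfold short, try a different spacer or measure it by blotting.

Once a cycloheximide chase confirms rapid turnover, repeat the bafilomycin experiment with a parallel blot, as even the spaced reporter's optical response to autophagy inhibition is unproven. Meanwhile, blotting the existing cells can test his conclusion.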